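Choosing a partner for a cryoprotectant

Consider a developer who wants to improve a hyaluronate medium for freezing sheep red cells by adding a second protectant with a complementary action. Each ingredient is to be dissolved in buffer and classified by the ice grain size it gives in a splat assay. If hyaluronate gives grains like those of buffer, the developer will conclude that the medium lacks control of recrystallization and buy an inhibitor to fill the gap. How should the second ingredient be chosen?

The medium will be frozen with red cells in it, whereas the samples used to classify it contain none. That difference can reverse the classification. Hyaluronate of about 136 kDa and 8% sheep red cells have no obvious effect separately, but together they give grains about 40% smaller than buffer does. The developer could therefore pay to fill a gap that is already partly filled.

The choice should rest on a comparison of hyaluronate plus cells with buffer plus cells. Prepare these alongside the two cell-free solutions, with three or more independent replicates per group. The established recipe uses 1 mg/mL hyaluronate in phosphate-buffered saline, with 400 μL of washed cells added to 5 mL for each cell group. For a different grade, dose or density, substitute the working values, since the effect may change. Include a known inhibitor with and without cells, and accept a negative result only when it works in both.

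Drop 6 μL of each sample from about 1.5 m onto a slide cooled to −78 °C. After 20 minutes at −8 °C, average the sizes of the ten largest grains per field. Assess the effect of hyaluronate within each pair.

This procedure reveals whether inhibition depends on cells, but leaves the reason open. Charge repulsion from the cells may drive the polymer toward the ice. Another idea, so far untested, is that proteins from ruptured cells cooperate with it. Any benefit to survival must be measured separately.

If hyaluronate is inactive in both pairs, a dedicated inhibitor is a sensible first partner. If it inhibits equally in both, count it as an inhibitor and continue screening without cells. If it inhibits only or mainly with cells, retain cells in the screen and choose the partner that most improves post-thaw recovery in the complete suspension.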